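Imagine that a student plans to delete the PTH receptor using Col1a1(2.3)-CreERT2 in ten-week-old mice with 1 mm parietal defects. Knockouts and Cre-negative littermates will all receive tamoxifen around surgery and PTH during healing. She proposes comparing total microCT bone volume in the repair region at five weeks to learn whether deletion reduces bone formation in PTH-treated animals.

Question 1. When can a single scan total give a misleading answer about a conditional knockout?

Answer. It can do so when the driver misses an important site of bone formation. SMA-CreERT2, for instance, labels few cells on the dural surface, where more than half the new bone in these defects develops. With such a driver, the sites need to be traced separately before anyone declares that deletion has no effect.

Question 2. Which detail decides whether that concern applies to her?

Answer. The deciding detail is her driver. Col1a1(2.3)-CreERT2 reaches the dural surface as well as the outer surface and leading edge. Under PTH, removing the receptor with it lowers new bone at all three, and microCT picks up the reduction.

Question 3. How should she analyze the experiment?

Answer. She should proceed as proposed, applying one region definition and threshold to all scans and obtaining one volume per mouse. She should then compare the two genotypes and report the difference with its confidence interval.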